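## Nitrogen omission stalls fermentation

When *Clostridium thermocellum* is deprived of nitrogen in defined cellobiose medium, growth stops and fermentation initially continues. After about 24 hours, fermentation slows and stops too, leaving roughly half the sugar. Longer assays can therefore mistake a response to starvation for the capacity of non-growing cells.

One untested explanation is that glycolytic enzymes lose the ammonium that activates them. Starved cells may instead lose enzymes or viability.

## Arrest growth by limiting sulfur

For assays beyond a day, sulfur limitation is recommended. It stops growth while fermentation continues, although this recommendation does not rest on a matched comparison with nitrogen omission.

1. Keep urea, the nitrogen source. Omit sodium sulfate and cut cysteine tenfold to 0.01 g/L. Avoid sulfide and other bulk sulfur sources. Deoxygenate thoroughly, because cysteine is also the reductant.
2. Wash growing cells anaerobically to remove sulfur sources. Inoculate at an OD600 of about 0.6 to 0.7, and include complete-medium and sugar-free controls.
3. Allow about one doubling, and start timing when the OD plateaus.

Lactate becomes a main product alongside acetate and ethanol, so describe your results as those of sulfur-limited cells.

## Account for glucose and falling rates

Sulfur-limited fermentation also slows, rapidly at 55 °C and more gradually at 45 to 50 °C, so report rates by time interval. Cells release glucose too, especially at 55 °C and with added ethanol. Always measure glucose, and base rates and yields on fermented cellobiose: moles consumed minus half the moles of glucose released.

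## Check that fermentation lasts

For assays beyond a day, wash one culture free of urea and sulfur sources, then split it between urea-free and sulfur-limited bottles. Aim for similar OD at arrest, with enough cellobiose to outlast the assay. Compare glucose-corrected rates per biomass by interval since arrest. If only urea-free cells stall, limit sulfur. If they stay active throughout, nitrogen omission will do. If both fade with sugar left, shorten the assay or try sulfur limitation at 45 to 50 °C. This selects a method without identifying the cause.

## When nitrogen omission is right

The stall is established for washed wild-type cells in defined medium with 5 g/L cellobiose at 55 °C. Under other conditions, check before relying on that timing.

Omit nitrogen when studying nitrogen starvation itself, or for assays lasting a few hours, especially those needing normal cysteine or sulfide levels. For longer assays, limit sulfur and report glucose-corrected rates by interval.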